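An embryologist would naturally assume that genes still active after β-catenin production is blocked don't need that protein. Yet in sea urchins, about twenty minutes of production after fertilization suffices to activate skeleton-forming genes. Only an earlier block reveals their dependence.

Yeast can mislead similarly. A mutant with faulty protein transport into peroxisomes looks healthy until its abundant carrier protein is made scarce. In both cases, a fraction of the normal activity is enough to produce a normal-looking result.

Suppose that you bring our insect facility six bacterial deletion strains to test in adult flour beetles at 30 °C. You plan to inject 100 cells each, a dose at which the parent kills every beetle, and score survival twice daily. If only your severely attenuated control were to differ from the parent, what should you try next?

Like the brief burst of protein or the plentiful carrier, 100 cells may be more than enough, and you could discard six genes that contribute. Your control shows only that gross defects register. Unlike the embryologist, you need to change amount rather than timing.

We advise retesting just below the fully lethal dose before calling any gene dispensable. In flies, even 30 cells can conceal attenuation that shows at 10, though beetles need their own titration. Dilute the parent threefold at a time until 5–10% survive. Run all strains at that dose and one step above, with over 50 beetles each, plated inocula and longer follow-up. A masked defect should appear as later or fewer deaths at the lower dose.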